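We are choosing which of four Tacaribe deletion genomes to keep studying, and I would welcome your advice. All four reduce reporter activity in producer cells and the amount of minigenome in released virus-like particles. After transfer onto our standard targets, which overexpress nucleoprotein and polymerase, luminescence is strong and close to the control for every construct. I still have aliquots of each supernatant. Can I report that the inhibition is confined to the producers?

Test those aliquots on untransfected cells first. Surplus nucleoprotein and polymerase can conceal interference despite reduced packaging, probably by easing competition for replication machinery.

Run untransfected and supplemented targets side by side, read at 72 hours, and divide each construct's signal by the control without a deletion genome in the same target type. Base your report on the untransfected cells, provided their control signal clearly exceeds background from polymerase-free producers and declines with dilution. Ratios below one there, alongside ratios near one with helpers, mean that inhibition carried over and your standard targets hid it.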